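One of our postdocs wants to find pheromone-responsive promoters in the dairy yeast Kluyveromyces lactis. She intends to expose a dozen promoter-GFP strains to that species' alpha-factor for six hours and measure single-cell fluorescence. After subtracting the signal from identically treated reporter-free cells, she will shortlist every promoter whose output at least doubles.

Add a matched constitutive GFP strain to both conditions before shortlisting anything. In sensitized Saccharomyces cerevisiae, pheromone lifts even constitutive reporters as much as fourfold per cell, and a similar effect in K. lactis could carry unregulated promoters past her cutoff.

If the control stays level, she can keep her raw ratios. If it climbs, she should try dividing each cell's fluorescence by side scatter. If that brings the control's fold change near one, she should shortlist on the corrected ratios. Otherwise, she should try dividing raw fold changes by the control's, and confirm modest hits by mRNA.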